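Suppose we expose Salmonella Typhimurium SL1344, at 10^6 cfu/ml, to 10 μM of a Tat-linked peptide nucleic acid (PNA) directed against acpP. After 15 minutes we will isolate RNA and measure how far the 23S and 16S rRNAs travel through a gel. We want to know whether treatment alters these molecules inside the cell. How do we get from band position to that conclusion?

Extract the treated cells with lysozyme followed by RLT buffer before interpreting any band. The reason follows from what sets its position.

A band reflects the RNA that was in the cell, whatever happened during extraction, and anything still bound during electrophoresis. A difference between treated and untreated lanes reports on the cell only if the last two contributions are equal in both.

Using one protocol for both does not ensure that. With hot formamide, Salmonella treated with Tat-PNA under these conditions gives a pronounced 23S and 16S shift despite column cleanup. With lysozyme, RLT and the same columns, it gives normal bands. The shift thus depends on the extraction, possibly because conjugate remains on the rRNA.

The controls follow too. Targeting and scrambled conjugates both produce the shift, while water and free Tat do not. An extraction must therefore be judged on cells given each intact conjugate at its working dose. This leads to the following procedure.

1. Treat 4–5 × 10^6 cfu for 15 minutes in each of four arms: targeting conjugate, scrambled conjugate, free Tat and water.
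2. Add RNAprotect Bacteria and leave for 10 minutes at room temperature.
3. Pellet at 21,100 × g for 20 minutes at 4°C.
4. Incubate in TE, pH 8.0, with 0.5 mg/ml lysozyme for 5 minutes at room temperature, vortexing three times for 5 seconds.
5. Add 3.5 volumes of RLT. Its guanidinium, rather than the gentle lysis, may be what prevents the shift, so retain both steps.
6. Add ethanol to 60% and purify on miRNeasy columns.
7. Separate 60–100 ng on 6% polyacrylamide with 7 M urea in 1× TBE, and stain with SYBR Gold.

Expect both conjugate lanes to align with the water lane, and base your conclusion about the acpP treatment on this gel.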